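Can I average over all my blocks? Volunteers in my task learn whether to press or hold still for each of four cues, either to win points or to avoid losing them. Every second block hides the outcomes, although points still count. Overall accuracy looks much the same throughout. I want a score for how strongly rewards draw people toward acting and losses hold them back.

Hiding outcomes tends to reduce pressing mainly for loss cues. Expect measured Pavlovian bias to grow, perhaps by 40%, even if overall accuracy improves. Pooling would conceal this.

For each person and block type, use accuracies to calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Subtract the feedback score from the no-feedback score, then inspect the change in all four conditions before interpreting it. Lower perceived control could be responsible, but so could general caution while go-to-win stays near ceiling. Evidence for the size is thin, so rely on your own paired differences.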